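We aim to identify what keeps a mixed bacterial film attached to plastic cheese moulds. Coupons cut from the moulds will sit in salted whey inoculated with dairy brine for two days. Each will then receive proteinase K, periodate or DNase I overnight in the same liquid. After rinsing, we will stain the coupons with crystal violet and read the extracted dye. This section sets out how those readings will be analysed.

The usual first step would be to calculate percent removal and set negative values to zero. That would hide real responses, because protease and periodate can deepen staining, possibly by loosening cells that remain on the plastic.

We will instead test, in both directions, R = (treated reading − its blank) / (buffer control reading − its blank). Blanks will be cell-free coupons handled identically. Controls will contain every buffer ingredient, including any dye-binding SDS. Extra coupons stained at dosing will reveal continued development, and photographs before extraction will record spreading.

Ratios above one will trigger attached cell counts to separate altered dye uptake from greater biomass. Ratios near one will require a reagent activity check in spent whey. Ratios below one will support a role in holding or building the film.

DNase remains a primary treatment. DNA may form the scaffold even in two-day lactic acid bacterial films, and the enzyme can act in salty spent medium. That evidence is sparse, so our community's response must be measured.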